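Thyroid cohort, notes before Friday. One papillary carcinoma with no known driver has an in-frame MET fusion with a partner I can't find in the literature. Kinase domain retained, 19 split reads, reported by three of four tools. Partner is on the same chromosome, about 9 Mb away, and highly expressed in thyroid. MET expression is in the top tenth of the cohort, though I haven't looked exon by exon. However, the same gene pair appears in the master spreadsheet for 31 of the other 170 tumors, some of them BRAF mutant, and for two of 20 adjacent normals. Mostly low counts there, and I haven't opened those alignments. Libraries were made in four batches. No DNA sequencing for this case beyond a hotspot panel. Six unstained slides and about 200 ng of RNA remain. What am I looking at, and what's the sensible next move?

This could well be a real driver. The weak hits elsewhere, including BRAF mutants and normals, probably reflect mismapping or template switching involving an abundant thyroid transcript. But if the spreadsheet pools all calls, one noisy tool could account for them, whereas your case has three tools and 19 split reads. At 9 Mb, ordinary read-through is implausible.

Before Friday, use the existing data:

- First, check which tools reported the other 33 hits, and recount only samples where at least two agree. If nearly all disappear, the recurrence says little against your case. Discount the noisy tool's vote here too, and review the others' support.
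- Compare its alignments with about ten other positives and both normals, since tools can share errors. A shared junction in repetitive or homologous sequence suggests artifact. A unique junction at exon boundaries, with varied read starts, supports a rearrangement.
- Plot MET coverage by exon. A step up after the breakpoint, across the kinase exons, would be persuasive. High overall MET is common in papillary carcinoma and proves little.
- Sort positives by batch and run. Identical junctions at low counts clustered around this case could mean a real fusion leaked into the others.

If it holds up, use 20 to 50 ng of RNA for junction RT-PCR and Sanger sequencing, alongside a weak positive, a normal and a no-template control. Two slides can then go to MET break-apart FISH, bearing in mind that an intrachromosomal event may give a subtle split.

If several tools find the same junction across batches and coverage is flat, drop it and save the material. For now, it's an unconfirmed candidate.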